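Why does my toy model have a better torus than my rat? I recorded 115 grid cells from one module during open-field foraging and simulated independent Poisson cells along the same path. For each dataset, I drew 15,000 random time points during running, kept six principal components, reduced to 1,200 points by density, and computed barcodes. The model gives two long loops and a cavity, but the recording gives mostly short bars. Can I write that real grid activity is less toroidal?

Not yet, because your sampling could have produced that ranking. Real grid cells show their torus best in their most active population vectors, probably because these fall on shared oscillation peaks, when patterns are most reliable. Random draws dilute those moments. Your model's busiest vectors mostly contain chance extra spikes, so it looks better when sampled randomly.

Keep your current results, then rerun both datasets on their 15,000 running vectors with the highest mean activity, changing nothing else. Expect the winner to switch.

Next, add a rhythmic model. Sum cosines at your spike spectrum's peaks, typically near 4 and 8 Hz, clip negative values to zero, and divide by the mean. Multiply every cell's rate by this same signal before generating spikes. Under the two rules, it should behave like your rat.

Repeat over about 20 simulations and draws, checking that the two loops and the cavity coexist and exceed shuffles. Put all three datasets under both rules in your main figure. If the order flips, write that the ranking depends on selection.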